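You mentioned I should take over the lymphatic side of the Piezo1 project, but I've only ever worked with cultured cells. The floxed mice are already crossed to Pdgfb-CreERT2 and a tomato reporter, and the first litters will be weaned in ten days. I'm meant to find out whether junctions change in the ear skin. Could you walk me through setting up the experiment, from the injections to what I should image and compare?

Check the driver first. Pdgfb-CreERT2 targets blood endothelium and can recombine in lymphatic collectors and valves, but largely spares the capillaries where buttons are. To delete Piezo1 in those, start a Prox1-CreERT2 cross now and use these litters as a pilot.

1. Arrange animal training and protocol approval, then genotype. Aim for six Cre-positive homozygous floxed mice and six Cre-negative littermates, plus some Cre-positive mice without floxed Piezo1.
2. At six weeks, give all groups tamoxifen in corn oil, 75 mg/kg intraperitoneally daily for five days.
3. Collect ears two weeks later. Split them, remove cartilage and fix in 2% paraformaldehyde for an hour. Keep one ear free of identification punches.
4. Block in 5% donkey serum with 0.3% Triton. Stain for VE-cadherin and LYVE1 overnight at 4°C, wash well and add secondaries, leaving the red channel for tomato.
5. Map tomato first, using PROX1 on a spare piece to identify collectors by their valves, since mutant collectors can gain the capillary marker LYVE1. Confirm Piezo1 deletion.
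6. Take 63x confocal stacks of about eight capillary tips and several collectors per mouse. Compare junction coverage, segment length and vessel width blind against matching segments in control littermates, using mouse averages.

Dashed junctions are normal in capillaries, unlike in collectors or cultured monolayers. Don't use tomato-negative capillaries as internal controls. If Piezo1 loss badly damages the collectors they drain into, their buttons may become disorganized too, and blood vessel defects could also contribute. Prox1-CreERT2 also targets collectors, so showing a local role in buttons may take sparse deletion that leaves collectors healthy.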